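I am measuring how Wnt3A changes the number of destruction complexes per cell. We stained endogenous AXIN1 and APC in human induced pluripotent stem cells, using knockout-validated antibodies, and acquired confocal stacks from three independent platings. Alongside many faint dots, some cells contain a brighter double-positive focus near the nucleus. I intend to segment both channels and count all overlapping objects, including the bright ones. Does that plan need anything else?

Your plan is suitable, and the bright foci belong in the count. Such foci need special handling in HEK293 and its derivatives, where resident adenoviral E1B-55k can pull endogenous AXIN1 and APC into a large perinuclear aggregate. Reports differ between labs, so anyone using those lines should check by co-staining. Your induced pluripotent stem cells have no E1B-55k, which leaves nothing to mask or knock down. Sitting near the nucleus does not by itself make a focus artificial.

1. Set each channel's threshold from your negative controls, and hold it constant across treatments.
2. Segment AXIN1 and APC in three dimensions, correct channel registration, and apply one overlap criterion throughout.
3. Estimate chance overlap by shifting one channel within the cytoplasm.
4. Record number, size, position and diffuse intensity in at least 100 cells per condition.
5. Compare Wnt3A with vehicle, treating each plating as a replicate.

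Describe the double-positive objects as candidate complexes. Native ones may be smaller than a confocal can resolve, so a cell with only diffuse staining may still contain them.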